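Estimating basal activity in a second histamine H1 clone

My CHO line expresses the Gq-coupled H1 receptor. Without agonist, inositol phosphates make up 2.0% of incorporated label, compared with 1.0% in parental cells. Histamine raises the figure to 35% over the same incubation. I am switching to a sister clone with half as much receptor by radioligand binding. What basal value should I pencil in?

The natural first move is to halve the receptor-dependent part of the signal, and your numbers support doing so. Subtract the parental value, scale the remainder, and add the parental value back:

Expected basal value = 1.0 + 0.5 × (2.0 − 1.0) = 1.5% of incorporated label.

You would need more caution with a highly active receptor such as US28, whose ligand-free output can sit near a plateau. There, removing nine tenths of the protein may only halve the signal. Your histamine response shows that the same pathway can deliver over thirty times the receptor's basal contribution. The unstimulated cells are far below any downstream ceiling, so proportional scaling is a sensible prediction.

Run both clones and the parental line together, with enough replicates to resolve half a percentage point, since clones can differ slightly in background. Keep labeling and lithium exposure identical. This estimate applies to basal activity only, so measure the histamine response separately if you need that too.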